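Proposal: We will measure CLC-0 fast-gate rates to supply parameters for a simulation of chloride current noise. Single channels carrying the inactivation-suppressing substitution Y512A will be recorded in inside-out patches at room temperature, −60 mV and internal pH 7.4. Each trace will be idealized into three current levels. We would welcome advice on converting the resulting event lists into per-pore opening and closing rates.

Review: Your parameters depend on a one-residue change having abolished a function. Minimal changes often leave the machinery partly working. In the yeast proteasome, for example, clipping the last residue from the Rpt2 docking tail leaves the complex apparently stable, possibly because the rest still makes contact. The tail's contribution emerges when all three docking residues go.

If your slow gate similarly survives its mutation, its closures will enter the list as long waits for a fast gate to open. The simulation would inherit an opening rate that is too low.

Y512A is in fact known to inactivate about once a second under your conditions, and some of these events, lasting under 200 ms, blend into the fast closed times. Please either move to C212S, which is much cleaner, or exclude zero-current events beyond five fast closed-time constants, roughly 50 ms. Drop both their durations and their bounding transitions. With T denoting the remaining time at each level and N the transition counts, use α = (N₀₁ + N₁₂)/(2T₀ + T₁) for opening and β = (N₂₁ + N₁₀)/(2T₂ + T₁) for closing. Then compare α with N₁₂/T₁, which will be larger if contamination remains.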